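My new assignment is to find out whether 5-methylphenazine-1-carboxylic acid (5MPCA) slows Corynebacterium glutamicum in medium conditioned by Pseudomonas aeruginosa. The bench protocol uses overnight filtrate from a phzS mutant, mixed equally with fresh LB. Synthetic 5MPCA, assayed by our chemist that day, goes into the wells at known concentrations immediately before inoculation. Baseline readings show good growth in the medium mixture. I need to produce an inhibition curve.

I would worry if the mutant had to supply the 5MPCA, since its supernatant may contain very little. Labs disagree on that, so it would call for an LC-MS check and possibly an E. coli producer expressing phzA-G, phzM and late-frameshifted phzS.

My doses come from a verified synthetic stock, though, and the filtrate is only the background. I will follow the protocol, running well-aerated twofold dilutions against solvent controls in the same medium. Then I will plot blank-corrected growth against the concentration added.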